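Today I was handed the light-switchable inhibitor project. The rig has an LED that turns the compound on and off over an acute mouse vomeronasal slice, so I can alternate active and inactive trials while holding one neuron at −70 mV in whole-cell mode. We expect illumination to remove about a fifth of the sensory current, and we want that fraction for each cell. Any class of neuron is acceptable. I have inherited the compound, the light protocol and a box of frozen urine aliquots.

What I need first is a large current. Urine at 1:100 gives only a few picoamperes, so losing a fifth would disappear into noise, however cleanly the light switches. I will puff 10 nM 17β-estradiol 3,17-disulfate (E1050) onto apical neurons instead. Responders are scarce, about one in ten at best, so I must book screening time. Each should give around 500 pA, making my effect about 100 pA. That amplitude rests on limited evidence from mutant mice, so I will check ours first. Then I will calculate 1 − I(active)/I(inactive) within each cell.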